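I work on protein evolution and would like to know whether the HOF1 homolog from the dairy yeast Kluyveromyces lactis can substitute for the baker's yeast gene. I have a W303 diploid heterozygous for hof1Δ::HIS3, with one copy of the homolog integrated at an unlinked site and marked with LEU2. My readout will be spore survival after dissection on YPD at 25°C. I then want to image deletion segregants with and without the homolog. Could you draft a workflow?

Add a set of synthetic plates, or you will probably have no uncomplemented mutants to image. At 25°C, YPD kills W303 hof1Δ spores, while synthetic glucose medium lets most of them grow. Survival on YPD can therefore reveal rescue by your homolog, but those plates will not supply your negative control.

1. For each litre, combine 20 g glucose, 20 g agar, 6.7 g yeast nitrogen base with ammonium sulfate and a complete supplement mix covering histidine, leucine, uracil, tryptophan and adenine. All four genotypes must be able to grow, so select for neither marker.
2. Digest the asci normally and lay out tetrads directly on this agar. Dissect others from the same culture on YPD for the rescue test.
3. Hold the plates at 25°C for roughly four to seven days, letting the smallest colonies decide when you stop.
4. Score both markers on synthetic dropout plates at 25°C.
5. For each medium, calculate recovery as His+ colonies divided by His− colonies, separately for Leu+ and Leu− segregants. Full recovery gives about one. On YPD, a value near one with the homolog and near zero without it indicates rescue. If the plain deletion is scarce even on synthetic agar, repeat with both media at 25°C and a lower temperature, and collect it from the best condition.
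6. Take your imaging strains from the synthetic plates and freeze several of each genotype without delay. Choose ordinary small colonies for the plain deletion, as unusually robust ones may be adapted or suppressed.
7. Keep patches, crosses, stock cultures and imaging precultures in synthetic medium at 25°C. Rich medium sickens the mutant even after germination.

Synthetic medium can also mask defects, so image samples in both media before claiming complete rescue. This medium effect is unexplained, and you would need to test it afresh if you deleted the gene in K. lactis itself.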